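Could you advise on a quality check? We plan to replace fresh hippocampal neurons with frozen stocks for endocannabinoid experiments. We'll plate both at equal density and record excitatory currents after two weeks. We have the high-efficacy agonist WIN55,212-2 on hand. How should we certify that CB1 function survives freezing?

An acceptance test must distinguish weakened from normal, and very favorable conditions let both through. Cold detergent extraction, for instance, leaves loosely and tightly bound proteins alike in membrane rafts, whereas moderate warming separates them. WIN may be similarly lenient, probably because it needs few receptors, so you could certify unusable neurons.

Its whole curve, EC50 and all, can look normal when CB1 barely supports endocannabinoid signaling. Experience varies between labs, so check with your stocks. Compare fresh and frozen cultures using the endocannabinoid 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, stimulating at 0.1 Hz. Approve the stocks only if potency and maximal inhibition match for both drugs.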